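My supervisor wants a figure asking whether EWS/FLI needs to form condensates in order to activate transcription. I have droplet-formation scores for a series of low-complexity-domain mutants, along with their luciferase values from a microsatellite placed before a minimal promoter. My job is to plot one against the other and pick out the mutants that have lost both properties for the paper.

The argument rests on what the transcription axis means. My low values show only that the repeat alone isn't enough for those mutants. Such a protein can still equal wild type at a native promoter and activate some endogenous targets. I could end up claiming a shared loss where much transcriptional function survives.

Before plotting, I'll put the whole series through two reporters side by side: the isolated NR0B1 repeat, and the same allele within roughly 1.6 kb of its own promoter, start site included. I need matched protein levels, wild type, empty vector, an EWS-domain deletion and repeat-free reporters.

I'll divide each firefly/Renilla ratio by its empty-vector counterpart to get F, then plot (F_mutant − 1)/(F_wild-type − 1) in one panel per reporter. Only mutants within the deletion's replicate range in both panels get labeled inactive in these assays. Those working in one are context-dependent.

This behavior is known from very little evidence, and a strong native signal doesn't prove full function. Representatives of each group need depletion and rescue in Ewing cells, with RNA sequencing compared against wild-type rescue.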